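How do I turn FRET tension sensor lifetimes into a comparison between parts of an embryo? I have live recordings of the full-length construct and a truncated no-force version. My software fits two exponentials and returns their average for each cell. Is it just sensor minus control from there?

Validate that control first. Truncations generally read shorter than sensors, yet two mouse nuclear envelope controls run the other way, on narrow evidence. Compare your means, check matching localisation, and make sure the control is steady across regions. Donor-only should read longest, and Rho-kinase inhibition should shorten the sensor's lifetime. Subtract only if it falls towards a shorter control. Otherwise, compare the force-responsive sensor with itself between regions.

Also skip the software's average, because the fast component is probably autofluorescence. Fix its lifetime from a whole-field fit and report each cell's slower component.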